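Just 0.01% saponin, kept in every staining buffer, can remove a protein from the edge of a Toxoplasma cyst. Older cysts are more susceptible, for unproven reasons, so identical handling creates an apparent migration with age.

Washing also edits a myosin pulldown. The motor's tightest partner remains, while calmodulin, which it needs for full speed, can vanish, probably because it dissociates quickly. In both methods, the result partly measures resistance to handling.

Try the following exercise.

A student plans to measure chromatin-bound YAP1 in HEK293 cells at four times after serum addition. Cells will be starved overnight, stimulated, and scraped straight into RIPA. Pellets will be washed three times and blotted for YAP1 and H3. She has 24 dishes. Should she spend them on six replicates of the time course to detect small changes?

The solution starts with the washes that stand between the living complex and its measurement. They deplete easily detached partners in every replicate, so averaging cannot correct the error. RIPA corresponds to saponin, YAP1 to calmodulin, and H3 to the tight partner. The student could obtain a precise, flat curve and wrongly report no recruitment.

YAP1 can wash off chromatin even though ordinary fractionation generally follows its nuclear entry. Losses vary unaccountably between labs, so she should first spend four dishes on starved and stimulated cells, each with and without the cleavable crosslinker DSP, and compare with immunofluorescence.

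Rinsed, intact cells receive fresh 1 mM DSP in PBS for 30 minutes at room temperature, followed by a 15-minute Tris quench. She should lyse in 6 M guanidine buffer, rinse the pellets five times, and finally cleave with DTT at 70°C for 10 minutes. Once she confirms that YAP1 stays and actin goes, the remaining twenty dishes provide five crosslinked time courses.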